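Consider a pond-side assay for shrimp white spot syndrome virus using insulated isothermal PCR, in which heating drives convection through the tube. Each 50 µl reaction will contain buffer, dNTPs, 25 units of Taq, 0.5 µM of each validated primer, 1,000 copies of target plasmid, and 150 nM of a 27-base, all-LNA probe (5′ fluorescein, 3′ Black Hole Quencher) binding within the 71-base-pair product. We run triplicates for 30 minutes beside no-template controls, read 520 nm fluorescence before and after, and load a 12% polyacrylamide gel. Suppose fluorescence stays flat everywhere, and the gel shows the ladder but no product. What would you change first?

We would change the probe first, replacing it with an ordinary DNA hydrolysis probe, or a shorter one with only a few LNA bases and a DNA 5′ end.

Flat fluorescence alone could mean that the probe is not being cut, since Taq's 5′ nuclease handles an LNA backbone very poorly. The empty gel, however, tells us that amplification has also failed, and the same probe explains this. Each LNA base stabilises the duplex, so 27 of them should put the melting temperature near or above that of the hottest part of the tube. At 150 nM, the probe vastly outnumbers our 1,000 templates and will occupy its site before the polymerase arrives. Unable to digest or displace it, Taq stalls. With one strand clamped, we lose exponential amplification and make too little product to see.

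We would run the replacement beside tubes with the original probe and with no probe. A 71-base-pair band that disappears only with the all-LNA probe would confirm the diagnosis.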